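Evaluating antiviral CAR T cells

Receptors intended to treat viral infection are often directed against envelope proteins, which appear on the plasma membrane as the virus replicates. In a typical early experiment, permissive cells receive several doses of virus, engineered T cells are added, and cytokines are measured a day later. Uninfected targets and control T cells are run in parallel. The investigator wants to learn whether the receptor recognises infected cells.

The customary reading takes a dose-dependent rise as proof, yet higher doses also release more antigen-bearing virions, which can activate a CAR directly. Standard controls remain negative in both cases, and washing misses newly released particles. Always include a titration of purified virions on T cells without targets. Secretion at 24 hours by the specific CAR, but not by irrelevant-CAR or non-transduced cells, indicates virion recognition. If this test is positive or omitted, the source of coculture stimulation remains unresolved. Establish cell recognition separately, for example through surface staining combined with specific lysis.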